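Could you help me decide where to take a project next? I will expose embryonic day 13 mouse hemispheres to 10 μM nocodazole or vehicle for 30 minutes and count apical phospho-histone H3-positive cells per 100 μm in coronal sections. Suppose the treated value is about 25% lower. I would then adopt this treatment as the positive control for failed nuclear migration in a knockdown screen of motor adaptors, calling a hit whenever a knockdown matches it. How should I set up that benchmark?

Your benchmark is a count per length, taken under a drug that changes the length. In day 13 cerebral wall slices, your dose extends the apical surface about 1.2–1.3-fold, enough to reduce density about 20% without removing a single mitosis. Your hit threshold could end up largely reflecting tissue shape.

Start by tracing the ventricular surface between identical landmarks in matched sections from the treated and vehicle littermates you count. Divide treated length by vehicle length. You need your own ratio, as labs disagree on this effect and hemispheres may expand less than slices.

If the surface is longer, multiplying treated density by the ratio is a serviceable correction. Suppose the ratio is 1.2. Your 75% of vehicle would become 90%.

That leftover deficit would not establish failed migration, since any spreading out of the section plane also lowers counts and escapes the trace.

Measure the pilot's lengths before committing to the screen, and if only a small gap survives, do not use the nocodazole drop to define a migration hit.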